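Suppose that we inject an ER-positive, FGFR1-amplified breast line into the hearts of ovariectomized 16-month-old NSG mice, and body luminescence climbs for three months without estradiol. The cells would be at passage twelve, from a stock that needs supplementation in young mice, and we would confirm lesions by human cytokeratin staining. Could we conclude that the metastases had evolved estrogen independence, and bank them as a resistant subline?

Best answer: Spurious luminescence would be many readers' first objection, but your staining would establish that the tumors are real.

The harder problem is that you would be crediting the cells with a change after also changing their surroundings. When a requirement is defined in one host and vanishes in another, the difference may lie entirely with the host.

Your reference animals are young and your test animals are old. Aged NSG mice can support this kind of line in the body as well as the brain without estradiol or ovaries, with no prior selection for resistance. Why they do is unresolved. Your result would therefore be the expected one, and the “resistant” subline might behave just like its parent. Ovariectomy also leaves non-ovarian estrogen, so complete independence wouldn't follow either.

Report it as growth without supplementation in aged hosts, since estrogen dependence is not a constant of the line. To test for a change in the cells, put recovered and parental cells into young ovariectomized mice, with and without estradiol. A changed subline should outgrow its parent in the unsupplemented group. For the aged cohort itself, anticipate systemic disease in most or all animals, track head and body separately, and set humane endpoints accordingly.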